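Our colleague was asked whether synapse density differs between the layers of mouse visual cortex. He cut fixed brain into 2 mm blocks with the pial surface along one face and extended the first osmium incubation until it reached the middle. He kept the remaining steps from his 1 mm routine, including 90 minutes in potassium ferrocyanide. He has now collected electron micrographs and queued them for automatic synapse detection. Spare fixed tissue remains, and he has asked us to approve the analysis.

Counts made now could pass off uneven staining as a difference between layers. Ninety minutes of ferrocyanide can leave a gradient at this thickness, and the detector may miss synapses in a low-contrast interior, where his deeper layers lie.

He should first compare membranes near a cut face with those deep inside, within the same layer. If contrast differs, he needs to stain fresh blocks.

Extending the bath by osmium's square law is no guarantee. Ferrocyanide can strip osmium from the outside inward, which could shift the undercount to the upper layers, and very prolonged room-temperature treatment can destroy the block. Nor is there an agreed ceiling. Despite reports of damage after roughly 12 hours, 17–22 hours at room temperature with subsequent osmication can suit 2 mm brain.

We recommend adopting an entire protocol validated for such blocks. Failing that, he should bathe fully osmicated spares for times from 90 minutes to 24 hours, holding later steps constant. Counting can proceed with the briefest treatment that yields clear membranes in both peripheral and central micrographs.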